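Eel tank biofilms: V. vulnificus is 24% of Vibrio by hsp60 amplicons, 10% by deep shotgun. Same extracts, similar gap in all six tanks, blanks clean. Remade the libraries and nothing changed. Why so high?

My best bet is the hsp60 assay, which tends to overrepresent V. vulnificus. The species carries hsp60 on both chromosomes, and the primers may also favor it. A similar gap across six tanks that survives new libraries is systematic, and remaking libraries repeats both effects. Going from 10% to 24% takes about a 2.8-fold relative advantage. Two copies against everyone else's one would only give about 18%, so halving the reads isn't a reliable fix. The bias depends on your primers and the other species present, so confirm it for your tanks.

The next candidate is classification. A sparse hsp60 reference can push relatives into V. vulnificus, while a shotgun database can undercount it by leaving reads at genus level. Check the denominators too, because species-assigned reads divided by all Vibrio reads will run low.

You can separate these without more bench work. First, compare the V. vulnificus ASVs with type strain sequences, including both copies, and fix the reference if they fit something else better. Then pull out the shotgun reads covering the same hsp60 region and classify them with your amplicon reference, pooling tanks if counts are thin. A result near 10% implicates the PCR. An excess that disappears when you count only chromosome 1 copies implicates copy number. One that stays near 24% points to the analysis, so remap the shotgun reads competitively against representative Vibrio genomes and compare coverage of single-copy core genes.

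While you have those reads, inspect the primer sites, especially near the 3' ends. The amplicons can't show mismatches because the primers overwrite them. Also compare the other species between methods. If one is missing from the amplicons and the rest rise together, that dropout is inflating your percentage.

If it is PCR bias, adjust the primers to cover the mismatched variants, try a slightly lower annealing temperature, and use the fewest cycles that give a library. Any copy number effect will remain, so calibrate on even and uneven mixes of counted cells of your main tank species. If it stays unresolved, use vvhA digital PCR or qPCR against a total Vibrio assay, allowing for target copy number. Meanwhile, I'd report the shotgun estimate and use the amplicons for trends.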